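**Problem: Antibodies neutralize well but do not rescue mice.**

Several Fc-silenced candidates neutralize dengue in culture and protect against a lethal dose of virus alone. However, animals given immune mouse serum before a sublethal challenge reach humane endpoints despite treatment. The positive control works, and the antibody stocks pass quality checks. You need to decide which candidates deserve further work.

Survival in this model reflects the pairing of a treatment with an enhancing serum. The two appear to compete, and antibody repertoires vary by species, so a candidate defeated by mouse serum may protect against human serum. Virus-only challenges omit that competition.

**Remedy:** Make elimination depend on human serum.

1. Obtain primary-infection convalescent sera against a serotype other than the challenge serotype, preferably from several donors. Keep them separate.
2. Find each serum's peak enhancing dilution on K562 cells.
3. Incubate virus with that dilution for 30–45 minutes, then equally long with candidate, diluted twofold from 2,000 ng/mL. Add cells and read by flow cytometry after 48 hours.
4. Divide the percentage infected by the serum-only percentage. Below about 0.5 at 1,000 ng/mL suggests protection. This ratio compares different epitopes better than neutralization or avidity does.
5. Pilot those sera in mice, then retest every candidate with nonbinding, protective and nonimmune-serum controls.

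**Caution:** The cutoff has little evidence behind it. Never reject on it alone, and reset it if survival disagrees. Keep mouse serum as a harsher ranking test.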